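An enzymologist would naturally assume that each cofactor molecule Sirt4 consumes means one peptide processed. That holds for an acetyl peptide, but a hydroxymethylglutaryl peptide also triggers wasteful cofactor breakdown. A conversion factor established with one sample thus fails in another, where a side process contributes more.

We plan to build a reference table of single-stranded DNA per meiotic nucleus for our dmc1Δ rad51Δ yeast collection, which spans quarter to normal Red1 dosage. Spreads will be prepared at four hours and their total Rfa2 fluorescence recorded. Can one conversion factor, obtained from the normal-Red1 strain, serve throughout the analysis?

A single factor assumes that the target supplies a constant share of the total, and overestimates it wherever other sources grow.

- Cofactor consumption corresponds to total Rfa2.
- Processed peptide corresponds to resected DNA.
- Wasteful breakdown corresponds to RPA clumps in DAPI-poor regions.
- Changing peptide corresponds to lowering Red1, which makes clumps commoner.

The table should therefore err upward for low-Red1 strains.

Do not convert whole-nucleus Rfa2 into resected DNA. Unlike the enzyme's side reaction, clumps can be seen, so score them separately from chromosomal foci and tracks. Include rad50S controls at each dosage: they form clumps without resecting their breaks, and their corrected signal should approach baseline. Build the table from hotspot Southern blots of resection, measuring break levels separately.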